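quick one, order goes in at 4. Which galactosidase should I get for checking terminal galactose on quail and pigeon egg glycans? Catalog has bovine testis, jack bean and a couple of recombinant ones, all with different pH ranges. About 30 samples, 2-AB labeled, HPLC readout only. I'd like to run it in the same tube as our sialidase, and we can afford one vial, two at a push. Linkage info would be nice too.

Get the recombinant Streptococcus pneumoniae beta1-4 galactosidase, if that's one of those listed, and make your second vial green coffee bean alpha-galactosidase. Pigeon egg white glycans are rich in terminal alpha1-4 galactose, which quail egg white lacks. No beta-galactosidase removes it, so with one alone you'd badly underestimate pigeon galactose.

The pneumococcal enzyme works with the common sialidases in 50 mM sodium acetate at pH 5.5 to 6, and a shift identifies the linkage as beta1-4. Bovine testis is the fallback, or the better choice if you want beta1-3 and beta1-4 removed together, but it won't distinguish them and prefers a lower pH, so use about 5. Skip jack bean, whose optimum is too acidic for convenient sharing.

Digest overnight at 37 °C in 10 to 20 µL, using the supplier's recommended units. Compare sialidase alone, sialidase plus beta-galactosidase, and all three enzymes at about pH 6. Each galactose lost moves a peak roughly 0.8 to 1 glucose unit earlier on HILIC. The coffee enzyme shows that a residue is alpha-linked, but not its position. Pigeon yolk glycans can also carry galactose linked beta1-4 to another galactose, which the bovine enzyme may miss. The pneumococcal one may cut it, but without a standard to check that, score large resistant peaks as unresolved.

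Before ordering, check that the beta-galactosidase vial covers about 70 reactions, including controls. If it doesn't, run the triple digest only on the pigeon samples and a few quail.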